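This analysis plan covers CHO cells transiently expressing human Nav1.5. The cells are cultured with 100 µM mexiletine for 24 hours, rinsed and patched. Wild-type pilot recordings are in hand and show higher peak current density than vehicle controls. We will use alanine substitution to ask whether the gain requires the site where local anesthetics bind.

Mexiletine's chronic enhancement and its acute block depend on different residues. Enhancement persists when F1760, the main determinant of block, becomes alanine, but is essentially lost with Y1767A. Our primary comparison will therefore be Y1767A against wild type. F1760A will be secondary, since alone it could falsely exclude the site.

Every transfection will supply both drug and vehicle dishes. After washout, we will record in 15 mM external sodium from −140 mV, verifying full availability for each construct.

We will report R = mean treated peak density / mean vehicle peak density, and test the construct-by-treatment interaction with cells nested within transfections. Pilot variance will determine sample size. We predict R above one for wild type and F1760A, and close to one for Y1767A. If wild type fails to respond, the mutants will not be interpreted.

The evidence behind this prediction is limited and includes no direct binding measurements. We will check Y1767A's baseline current and gating, assess trafficking separately by membrane staining, and describe lost enhancement as support for a binding requirement, short of proof.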